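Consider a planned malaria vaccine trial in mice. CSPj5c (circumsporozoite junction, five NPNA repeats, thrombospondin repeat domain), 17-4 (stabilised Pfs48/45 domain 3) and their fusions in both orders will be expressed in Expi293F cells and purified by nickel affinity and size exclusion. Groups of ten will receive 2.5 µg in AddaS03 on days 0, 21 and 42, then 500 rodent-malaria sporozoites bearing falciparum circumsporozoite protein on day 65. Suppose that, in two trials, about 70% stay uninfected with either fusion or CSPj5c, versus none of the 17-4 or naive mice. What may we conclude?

All naive mice became infected, so the challenge worked. The 17-4 group received the same adjuvant and was also fully infected, which ties protection to the circumsporozoite component. That is expected, since Pfs48/45 is a sexual-stage antigen whose antibodies act in the mosquito.

Could fusion have misfolded or covered the protective epitopes? If that had seriously affected the circumsporozoite portion, the fusions should have protected less well than CSPj5c. Instead, both orders matched it in two trials, even though the same 2.5 µg supplies less of that portion. Any masking was therefore too slight to show in protection, although about twenty mice per vaccine cannot exclude modest differences. Whether the Pfs48/45 portion elicits transmission-blocking antibodies is a separate question, answered by testing the sera in a mosquito membrane-feeding assay.

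We may conclude that CSPj5c gives sterile protection to about 70% of mice against this challenge, roughly three weeks after the last dose, and that fusing it to 17-4 in either order preserves that protection without a detectable loss.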